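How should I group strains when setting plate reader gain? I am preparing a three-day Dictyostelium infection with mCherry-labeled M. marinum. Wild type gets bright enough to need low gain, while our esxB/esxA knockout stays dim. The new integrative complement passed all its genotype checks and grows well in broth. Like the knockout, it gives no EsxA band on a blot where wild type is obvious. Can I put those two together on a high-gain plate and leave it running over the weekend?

You could saturate the complement's readings that way. Plan for it to become as bright as wild type. Amounts of EsxA too small to show on a western appear sufficient for intracellular growth, so an empty lane does not predict a dim well.

Put all three strains on one plate at similar starting loads, and choose a single gain that leaves headroom above wild type's final signal. Divide each curve by its first reading. Support for this expectation is still thin, so confirm your clone's behavior in three or more separate runs.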